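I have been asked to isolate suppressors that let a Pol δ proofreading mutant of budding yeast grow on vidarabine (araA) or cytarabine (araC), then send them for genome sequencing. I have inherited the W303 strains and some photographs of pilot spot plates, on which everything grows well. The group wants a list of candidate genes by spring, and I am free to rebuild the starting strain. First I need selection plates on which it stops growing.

The natural first move is to borrow from BrdU labelling strains and add the transporter hENT1 plus one broad kinase. But on suitable medium, yeast already takes up enough of these drugs. What it mainly lacks is their first phosphorylation. Deoxycytidine kinase handles araA relatively poorly, and yeast's adenosine kinase gives no useful sensitivity, so my araA selection could yield a lawn.

I will instead integrate two human kinases at LEU2, adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC, with no transporter. After repairing ade2 and ura3, I can select on defined medium lacking thiamine, adenine, uracil and leucine.

Starting around 10–20 μM, I will titrate each drug over five days of growth, seeking a dose that stops the engineered mutant but spares its engineered parent and a kinase-free control. The kinase pair is known to suffice in W303, but I cannot assume that for rich plates.

Losing kinase expression could also make a colony resistant, so I will blot survivors for both proteins before paying for sequencing.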